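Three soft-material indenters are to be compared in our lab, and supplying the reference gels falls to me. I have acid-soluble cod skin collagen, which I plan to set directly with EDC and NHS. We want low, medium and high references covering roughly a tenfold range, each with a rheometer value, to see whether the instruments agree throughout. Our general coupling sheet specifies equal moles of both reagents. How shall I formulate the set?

The stiffness range that EDC dosing can deliver in a directly set collagen gel depends on how much NHS accompanies it. With tilapia skin collagen, an NHS:EDC ratio of 0.1 gives about the tenfold span I need. At 0.5 or 1 the span shrinks and the dose response loses its linearity, perhaps reflecting a different arrangement of crosslinks. References that sit close together would tell us little about the indenters, so I'm putting the coupling sheet aside.

I'll begin with 0.3 wt% collagen and final EDC/NHS pairs of 22/2.2, 50/5 and 100/10 mM. In tilapia, these correspond to storage moduli of some 150, 800 and 1,500 Pa. For cod, both the ratio and those numbers are provisional until I've measured them.

Could I stretch the ends? Going by tilapia, hardly. Dropping to 10 mM EDC produces something thin and unstable, which is no use under a probe. Raising it to 150 or 200 mM doesn't soften the gel, but stiffness stalls around 1,650 Pa. Omitting NHS cuts the modulus by a factor of two to three, so the small amount stays.

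At the bench, I'll cool the acidic collagen on ice, along with EDC, NHS and NaCl dissolved in water. I'll mix them with no neutralizing buffer and pour three gels per dose, keeping the lot and salt level the same throughout. They'll stand overnight at 25 °C and then go through six PBS baths of 40 minutes. After 24 hours I'll run rheometry at 37 °C and make sure the storage modulus remains higher than the loss modulus.

If cod gives a shifted but adequate curve, I'll select three doses from it. If it falls well short of tenfold, I'll test the ratio and collagen concentration again. If the gels hold together and come out near the expected values, I'll cast the full reference set at these three doses and label each with its measured modulus.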